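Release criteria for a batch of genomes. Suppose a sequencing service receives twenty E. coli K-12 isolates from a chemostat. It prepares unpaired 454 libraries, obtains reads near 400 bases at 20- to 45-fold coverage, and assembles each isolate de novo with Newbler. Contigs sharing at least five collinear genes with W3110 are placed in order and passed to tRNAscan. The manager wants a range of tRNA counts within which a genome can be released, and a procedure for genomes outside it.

The decisive detail is that the reads are unpaired and shorter than the repeats holding many of the tRNA genes. Contigs break at rRNA operons and repetitive tandem arrays, and the five-gene rule can remove the short pieces that remain. An affected array usually disappears altogether, and most operon tRNAs are lost as well. A sound draft of nearly full length thus holds about half of the roughly 86 reference genes. Demanding the full count, or one copy of each repeated gene, would reject good work.

Set the criterion in six steps.

1. Begin with an expected count of 46 and a window of 39–53. This is a working range from one strain background and pipeline, and it has not been validated as a threshold.
2. List the reference tRNAs in rRNA operons and in repetitive tandem arrays about a read long or longer. Subtract all of them from the total, keeping no representative copies. The result is an approximate cross-check, since a few survive, and is also the starting estimate for any other genome.
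3. Refine the list by seeing which loci coincide with contig breaks in the drafts.
4. Put several trusted assemblies through the identical pipeline and centre the window on their median. State that the count covers the ordered sequence, because scanning all contigs may give a different number.
5. Run tRNAscan with the same settings on W3110, so that annotation differences are not mistaken for assembly losses.
6. Align each outlier to the reference before considering resequencing. Accept losses at shared repeat breaks, and investigate isolated tRNAs missing from unique sequence.

Additional coverage will not recover the genes, since it makes no read longer. Contig number is the better guide to depth, as it climbs when coverage is thin. Recalibrate if the service changes assembler or adopts paired reads.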